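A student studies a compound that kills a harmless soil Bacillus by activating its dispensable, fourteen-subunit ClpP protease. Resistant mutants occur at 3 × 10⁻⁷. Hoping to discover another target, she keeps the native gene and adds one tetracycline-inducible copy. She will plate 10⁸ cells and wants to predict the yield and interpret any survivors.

1. What is wrong with the usual prediction, which squares the frequency?

It assumes that both copies must fail. Ordinary assembly-defective subunits can trap normal ones, so one missense mutation may suffice.

2. What yield should she anticipate?

She should allow for 10⁸ × 3 × 10⁻⁷, or 30 colonies. Evidence is limited, so she should plate the parent alongside.

3. How should she interpret different resistance levels?

She should measure expression during treatment and sequence both loci separately. If the drug makes native expression predominate, native mutations should confer high resistance and added-copy mutations less.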